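Dear colleague,

A sugar-controlled switch lets yeast geneticists ask whether an enzyme's toxicity requires catalysis. But a potent enzyme can inhibit growth while switched off, and its disabled mutant while switched on, probably because neither shutdown is complete. Such tools are best regarded as giving low doses, whose effects need measuring.

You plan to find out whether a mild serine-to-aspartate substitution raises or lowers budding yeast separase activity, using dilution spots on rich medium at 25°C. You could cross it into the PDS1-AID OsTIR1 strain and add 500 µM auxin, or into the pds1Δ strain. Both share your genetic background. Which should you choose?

They look interchangeable, but the degron resembles that imperfect switch: it can leave 10–20% of securin. This probably lets separase become active and then fails to curb it. Such cells can be sick from excess separase, and reading them as nulls would make you call a stronger allele weaker.

Here the low dose is useful, because the deletion can be sick with either kind of allele and gives no direction. Choose the degron, and first compare centromeric wild-type ESP1 with empty vector, adjusting auxin for poor but measurable growth. Provided that extra ESP1 makes matters worse, take better growth to mean that your allele is less active, and worse growth to mean that it is more active.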